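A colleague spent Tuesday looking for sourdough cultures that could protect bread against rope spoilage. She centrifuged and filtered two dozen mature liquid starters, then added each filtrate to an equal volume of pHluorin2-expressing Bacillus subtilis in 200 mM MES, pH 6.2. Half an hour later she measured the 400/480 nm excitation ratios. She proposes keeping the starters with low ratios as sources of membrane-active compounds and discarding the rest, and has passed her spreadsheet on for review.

Neither group can be classified yet. Mature sourdough carries plenty of lactic acid, and MES at this strength does not guarantee protection. The reporter may have faded and lost both excitation peaks, leaving a quotient that could land high or low regardless of membrane damage. Her discard pile could contain the best starter.

She should repeat the assay with filtrates brought to pH 6.2 using NaOH, recording 520 nm emission after excitation at 400, 440 and 480 nm. In every well, however ordinary its ratio, the 440 nm signal must fall below the average of the outer two. A well without that dip needs a pH check and another attempt.

Passing ratios can be scaled between a verified fully permeabilized control, at 0% intact, and sterile medium, at 100%. Starters at or below 50% merit confirmation with fresh, precisely adjusted filtrate.

Peak loss is known from a Listeria sensor, and its extent in Bacillus is uncertain. Full excitation scans with one control filtrate, before and after neutralization, would let her check.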